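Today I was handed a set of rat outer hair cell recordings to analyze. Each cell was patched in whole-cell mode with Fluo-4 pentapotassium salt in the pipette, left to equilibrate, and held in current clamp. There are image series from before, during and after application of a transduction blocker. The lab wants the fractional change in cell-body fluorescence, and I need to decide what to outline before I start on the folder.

The dye went in as a salt through the pipette, and that settles my outline. Had these cells been soaked in Fluo-4 AM, I would keep to the lower half, because the ester seems to collect in apical organelles that remain bright without transduction. The charged salt does not readily cross organelle membranes, so I have no reason to discard the upper soma.

I will outline the entire cell body, leave out the pipette, subtract background, and calculate (F − F0)/F0 against the pre-drug baseline. The washout frames will help me judge drift.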